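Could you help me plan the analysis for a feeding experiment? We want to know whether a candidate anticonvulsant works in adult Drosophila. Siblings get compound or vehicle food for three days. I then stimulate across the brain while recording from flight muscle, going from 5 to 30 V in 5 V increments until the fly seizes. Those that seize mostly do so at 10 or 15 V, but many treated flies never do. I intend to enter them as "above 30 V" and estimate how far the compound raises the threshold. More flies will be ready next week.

A fly that reaches your top voltage has already received five weak trains, and such trains can apparently suppress later seizures despite five-minute rests. Its original threshold may have been quite ordinary. If your compound strengthens that protection, entering "above 30 V" would exaggerate its effect on baseline threshold. The evidence is thin and concerns genotypes, so test whether it applies to your drug.

First, pilot a start at 20 V in fresh flies, comfortably above where your responders seize. Try this before lengthening the pulses.

Next comes the essential change. Randomly divide each food group between your present ladder and one of only 20, 25 and 30 V. Use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, and stop at the first seizure. Check giant fiber responses with single pulses so that failed preparations are not counted as protected.

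Take the fraction seizing as your main outcome, and compare compound with vehicle within each schedule by Fisher's exact test. Report first-seizure voltages separately for low-start responders, labeled as a selected subset. The short ladder cannot resolve thresholds below 20 V.

Then calculate D = (treated − vehicle, low start) − (treated − vehicle, high start). Its standard error is about √Σ[p(1−p)/n], summing over the four groups with seizing fraction p and size n. Twenty flies per group gives a 95% interval near ±40 percentage points, so modest effects will escape you.

Fixed thresholds predict that each food group reaches the same fraction by 30 V on either schedule. Check that before fitting a censored model. Fewer seizures with the compound on both schedules supports reduced baseline susceptibility. A benefit confined to the low start points to stimulation history. In that case, add a high-start group that waits 15 extra minutes on the rig, to separate earlier trains from time spent mounted.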